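Nutrient budgets are meant to reveal plant uptake from what disappears out of a hydroponic tank. They can greatly overstate manganese uptake, because much of that metal leaves solution without reaching the plants. Its fate is unconfirmed, though precipitation is one possibility.

Antibody blots for DNA:RNA hybrids also read high, because the antibody binds double-stranded RNA too. This contaminant can even increase in the very mutants expected to accumulate hybrids. Both methods assign a mixed total to one contributor.

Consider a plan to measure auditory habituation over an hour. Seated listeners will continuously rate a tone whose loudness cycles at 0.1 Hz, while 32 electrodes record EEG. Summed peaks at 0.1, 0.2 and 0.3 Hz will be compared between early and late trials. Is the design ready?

Stimulus and task repeat together, so the sum can collect both and exaggerate either. Rating activity is counted as hearing, just as missing manganese is counted as uptake. Like the RNA, it could also follow the hypothesis, with flagging effort resembling habituation.

The design needs revising. Rating is known to add harmonics with little effect on the fundamental, so use 0.1 Hz alone unless harmonics persist in matched runs without rating. Remove repeating transients first. Smooth each trial with a 0.5-second moving mean, then pass that copy through a 2-second median filter and a Gaussian 1 second wide at half maximum. Analyse the original minus the first copy plus the second. If no reliable fundamental remains, as can happen with sound, report that without substituting harmonics.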